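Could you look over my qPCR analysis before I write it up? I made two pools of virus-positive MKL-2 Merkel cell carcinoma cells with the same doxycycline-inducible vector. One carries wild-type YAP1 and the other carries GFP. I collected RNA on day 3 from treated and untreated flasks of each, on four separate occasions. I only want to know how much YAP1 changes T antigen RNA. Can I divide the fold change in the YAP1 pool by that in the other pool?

Dividing by the comparison line is standard, and it misleads when that line moves the readout itself. TEAD-binding-defective YAP1, for instance, can raise T antigen and make repression look too large. Your comparison line expresses GFP from the same vector, so you already have a neutral induced baseline.

Go ahead as you proposed. For each repeat, calculate log2(treated/untreated) for YAP1 and subtract the same quantity for GFP. Run a two-sided test of those differences against zero, then convert their mean and confidence limits back to fold changes.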